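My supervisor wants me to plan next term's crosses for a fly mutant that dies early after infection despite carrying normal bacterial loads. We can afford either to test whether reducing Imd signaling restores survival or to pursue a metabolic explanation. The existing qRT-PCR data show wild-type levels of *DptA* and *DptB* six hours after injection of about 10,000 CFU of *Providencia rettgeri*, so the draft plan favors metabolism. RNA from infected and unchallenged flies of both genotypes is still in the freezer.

Before choosing any crosses, I must measure *Attacin D* in that RNA. The draft assumes that normal Diptericins exclude an overactive Imd pathway, yet under this challenge they can stay normal with a negative regulator gone. *AttD* answers to Imd alone here and can show the excess. I'll calculate 2^(−ΔΔCt) with infected wild type as the calibrator, keeping the unchallenged samples to spot any raised baseline.

Could I substitute *Defensin*? That would be risky. Its inputs depend on the stimulus, and this bacterium drives it through Toll as well, so losing a repressor of Relish-only transcription might leave it untouched.

If *AttD* is elevated, I'll confirm that over a deficiency and schedule the Imd crosses, which will test whether the excess actually causes the deaths. If it is normal, I need to know that the assay could have shown otherwise, especially as reports from other groups are inconsistent. An infected *pirk* mutant should exceed wild type. If it does, metabolism becomes the better investment. If it doesn't, I'll try a smaller inoculum before committing the term.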